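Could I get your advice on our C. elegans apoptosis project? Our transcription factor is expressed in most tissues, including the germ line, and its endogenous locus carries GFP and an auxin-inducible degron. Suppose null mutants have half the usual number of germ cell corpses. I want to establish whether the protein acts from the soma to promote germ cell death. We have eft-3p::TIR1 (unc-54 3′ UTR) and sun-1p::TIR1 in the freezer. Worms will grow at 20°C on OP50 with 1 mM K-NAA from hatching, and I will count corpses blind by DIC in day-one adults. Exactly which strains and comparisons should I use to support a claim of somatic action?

A claim of somatic action requires that corpses fall when somatic protein is removed while germline protein remains. The eft-3p driver is conventionally treated as somatic, but its promoter is broadly active, and the unc-54 3′ UTR does not guarantee silence in the germ line. TIR1 acts catalytically, so a little germline expression over days of exposure could deplete the factor there and make a germline function look somatic, although labs report mixed results on germline depletion with this driver.

The reciprocal strain addresses much of this risk. If sun-1p::TIR1 removes germline protein without lowering corpse counts, germline leakage alone cannot explain an effect of eft-3p::TIR1. That negative result means little if depletion is incomplete, however, and it leaves open redundant action in both compartments. The endogenous GFP settles these points most directly, provided it is measured in pachytene nuclei, where death is decided, under the actual treatment.

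The tag, auxin-independent degradation or K-NAA itself could also alter counts. Treating the tagged strain without TIR1 reveals compound effects, while comparison of untreated strains with wild type reveals damage from the tag or basal degradation. The null shows the size of a complete effect.

Depletion from hatching could delay development, and corpse numbers rise with adult age, so animals need matching from L4. Faster engulfment could lower counts too, but normal clearance is already efficient, and this would concern the mechanism more than the site of action. Blind DIC scoring is adequate for that question.

Compare the tagged allele alone, with eft-3p::TIR1 and with sun-1p::TIR1, each with and without K-NAA, alongside wild type and null, all 24 hours after L4. Because germline leakage is a risk, quantify somatic and pachytene GFP in both driver strains. Somatic action is strongly supported, though possibly indirect, if eft-3p depletion lowers counts towards the null with germline GFP preserved, while sun-1p removes germline GFP and leaves counts normal.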